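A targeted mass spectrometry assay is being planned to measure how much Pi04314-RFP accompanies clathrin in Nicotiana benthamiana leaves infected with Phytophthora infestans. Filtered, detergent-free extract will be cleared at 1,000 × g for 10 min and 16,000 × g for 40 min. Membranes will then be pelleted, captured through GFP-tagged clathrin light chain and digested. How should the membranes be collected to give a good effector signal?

The usual approach discards a 30,000 × g pellet and seeks small coated vesicles at 100,000 × g, which sacrifices most of the recoverable effector. The instrument sees only what the beads retain, so the best input is the one that yields most after capture. Both crude pellets contain clathrin and Pi04314, but the two co-purify mainly from the slower one, conceivably because the effector travels in larger compartments. Therefore, spin the cleared extract for 1 h at 30,000 × g, immunopurify from that pellet, and digest the captured material for the assay.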